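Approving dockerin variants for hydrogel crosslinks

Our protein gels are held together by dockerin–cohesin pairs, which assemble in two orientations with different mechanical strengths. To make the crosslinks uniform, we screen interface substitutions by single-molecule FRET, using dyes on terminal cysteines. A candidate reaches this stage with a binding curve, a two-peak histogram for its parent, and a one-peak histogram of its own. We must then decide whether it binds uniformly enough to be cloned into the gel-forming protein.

1. Record the candidate's unlabeled orientation fraction as unresolved. A terminal dye can weaken one orientation enough for a mild substitution to erase its peak, although the parent keeps both. That orientation could still dominate in the gel.
2. Pull on labeled and unlabeled candidate in the same force spectroscopy assay, ideally alongside both forms of the parent. This is the deciding comparison, because the dye may affect parent and candidate differently.
3. Use site-specific tethers and require marker-domain unfolding from each partner, to exclude nonspecific attachments.
4. Classify whole traces, since a strong complex can break at low force once a stabilizing domain unfolds. Confirm that fractions hold across pulling speeds and that opposing mutations shift them oppositely.
5. Calculate f/(1−f) for each targeted fraction f. Divide labeled by unlabeled odds to isolate the dye's effect, and unlabeled candidate by unlabeled parent odds to isolate the substitution's.
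6. Vary contact time, because brief contacts may reflect association rates, whereas gels age.
7. Base approval on the unlabeled candidate's fraction, since our gels contain no dye.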